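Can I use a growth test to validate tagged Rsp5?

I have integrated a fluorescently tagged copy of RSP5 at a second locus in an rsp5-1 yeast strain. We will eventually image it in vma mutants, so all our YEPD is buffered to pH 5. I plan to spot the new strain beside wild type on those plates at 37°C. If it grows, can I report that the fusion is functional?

A spot grows whenever the cells have enough essential function for their conditions, whether that comes from your fusion or from the resident allele. On pH 5 YEPD, rsp5-1 alone is expected to grow at 37°C, so even a dead fusion could pass your test. The medium suppresses glc7-12 too.

Prepare rsp5-1 strains carrying empty vector, untagged RSP5 and your fusion. Spot them beside wild type on buffered and unbuffered YEPD at 25°C and 37°C. Score complementation only where the empty-vector strain fails, which should be unbuffered YEPD at 37°C. If that control grows everywhere, check the strain and the incubator temperature.

For a test at pH 5, put the same constructs into an rsp5-1 vma double mutant. Both suppressed alleles give very poor growth at 37°C when combined with a vma deletion, so a working fusion should restore growth toward that of the vma single mutant.

Suppression rests on limited, qualitative evidence, so let your controls decide. Also assay the trafficking function you intend to image, because growth rescue does not establish every activity.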